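Dim staining for CD11b is easily taken to mean that macrophages carry little of this surface protein. Yet cells lifted from their dish by long, warm digestion with Accutase stain less brightly than cells harvested without enzymes, probably because the enzymes clip the protein while cutting the cells loose.

Retinal maps can mislead similarly. When a fish's cone cells are labelled by hybridization to their pigment's messenger RNA, counts can come out low although the remaining cones label beautifully. The harsh processing probably tears away patches of cells.

In both, preparation seems to remove what is being counted, and the remainder looks sound.

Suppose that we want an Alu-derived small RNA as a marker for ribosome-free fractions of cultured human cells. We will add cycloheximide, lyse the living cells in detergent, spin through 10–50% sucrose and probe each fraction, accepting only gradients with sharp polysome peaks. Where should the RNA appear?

Here too, the measurement follows a treatment that the object must survive, and whatever is held least firmly goes first. Lysis and centrifugation correspond to the digestion, and sharp polysome peaks to the handsome surviving cones. Expect a light peak, which could wrongly qualify a ribosome-bound RNA as a marker of free material.

Since the separation cannot be skipped, secure the contacts beforehand. A labile RNA can need far more fixation than polysome protocols usually supply: about 2% formaldehyde for 10 minutes at room temperature. Quench with 100 mM glycine, add detergent and sonicate on ice, which fixed polysomes survive. That dose rests on one RNA in one cell line, so try 0, 0.5, 1 and 2%, plus one higher. Accept broader peaks, and choose the dose at which the RNA's share at 40S and heavier levels off, or the highest that still allows efficient lysis.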